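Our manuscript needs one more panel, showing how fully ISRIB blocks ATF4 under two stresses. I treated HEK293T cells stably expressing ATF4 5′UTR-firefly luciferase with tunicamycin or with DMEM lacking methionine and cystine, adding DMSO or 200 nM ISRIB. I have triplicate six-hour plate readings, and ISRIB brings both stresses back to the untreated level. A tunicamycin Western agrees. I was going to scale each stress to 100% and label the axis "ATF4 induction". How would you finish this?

I would add a starvation Western, because that is the result most likely to change your conclusion. When cysteine and methionine are withdrawn, ISRIB can block the reporter entirely while reducing endogenous ATF4 only in part. Expect an intermediate band, even though your assays agree with tunicamycin.

1. Repeat the untreated, tunicamycin and starvation conditions, each with DMSO and with ISRIB. Take both luminescence and blot lysates at six hours, so that timing cannot explain a difference. Tunicamycin serves as your reference for a full block.
2. Look at fold induction before scaling anything. Starvation tends to induce this reporter modestly, and setting it to 100% hides how little range you have for seeing a residual response.
3. Quantify unsaturated ATF4 bands against a loading control. For each assay within each stress, calculate (S − I)/(S − U), with S for stress plus DMSO, I for stress plus ISRIB, and U for unstressed cells. Flag any estimate whose denominator approaches replicate variation.
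4. Plot reporter inhibition and protein inhibition separately. Write your sentence about ATF4 from the protein values.

Don't discard your ISRIB stock over a surviving band. If it blocks the tunicamycin response, it is active. Phosphorylated eIF2α should remain too, since the drug works after that step.

Should you want to pursue the residual protein, run a dose series to see whether inhibition levels off. Measure ATF4 transcript and protein decay, neither of which the reporter tracks. Also try a control luciferase lacking the upstream open reading frames, to learn whether starvation restricts synthesis generally.

Keep the wording specific to your conditions. This discrepancy has no settled cause or known size, and it rests on a single cell line and dose, with readouts taken at different times. Other GCN2 activators would need their own calibration.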